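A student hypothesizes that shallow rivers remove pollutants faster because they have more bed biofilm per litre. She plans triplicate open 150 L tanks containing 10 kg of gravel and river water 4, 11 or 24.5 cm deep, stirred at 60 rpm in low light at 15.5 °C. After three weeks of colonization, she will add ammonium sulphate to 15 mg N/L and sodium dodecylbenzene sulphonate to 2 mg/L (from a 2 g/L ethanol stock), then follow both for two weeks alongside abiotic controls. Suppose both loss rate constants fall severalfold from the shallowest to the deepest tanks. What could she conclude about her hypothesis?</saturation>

Bed area per litre falls about sixfold between 4 and 24.5 cm, so a severalfold fall in rate constants fits the hypothesis. However, air-water surface per litre falls by the same factor, and oxygen supply could produce the same pattern if demand were high enough.

The intended substrates make a manageable demand. Nitrifying 15 mg N/L requires about 69 mg/L of oxygen, spread over many days, and the surfactant adds only about 5 mg/L. The solvent is another matter. Reaching 2 mg/L from a 2 g/L stock adds 1 mL of ethanol per litre, or about 790 mg/L. Oxidising that fully takes about 1,650 mg/L of oxygen, whereas the water holds about 10 mg/L. A colonised tank should begin consuming it within days.

With a rough transfer velocity of 0.5 to 1 m per day for gentle stirring, maximum reaeration would be about 125 to 250 mg/L per day in the shallowest tanks and 20 to 40 in the deepest. The shallow tanks could work through the load in one or two weeks, while the deep ones would probably become oxygen-starved for much of the run. Both nitrification and the initial attack on the surfactant need oxygen, so both would slow with depth. Abiotic controls would reveal nothing, because they do not respire.

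Ethanol also changes what ammonium loss means. It supplies about 410 mg/L of carbon, and heterotrophs growing on that could assimilate much or all of the added nitrogen, without any nitrification.

She could conclude only that removal was faster in shallower tanks under a heavy ethanol load. The result would not establish bed biofilm per litre as the cause, because oxygen limitation is likely and predicts the same trend. She should prepare the surfactant stock in water, aerate and log dissolved oxygen, measure nitrite and nitrate, and include live gravel-free tanks at each depth. A trend that persisted in oxygenated tanks and depended on the bed would support her hypothesis.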